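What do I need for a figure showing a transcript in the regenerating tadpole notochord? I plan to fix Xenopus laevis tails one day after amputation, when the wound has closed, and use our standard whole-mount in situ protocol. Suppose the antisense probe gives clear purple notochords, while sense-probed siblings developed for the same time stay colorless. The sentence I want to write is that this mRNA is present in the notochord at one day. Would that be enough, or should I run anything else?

That would be enough, and you can keep your standard protocol.

The trouble with one-day tails arises when the notochord comes out faint or blank. For scarce transcripts, conditions that work on a fresh amputation can give little signal after healing, perhaps because the new epithelium shuts reagents out. Someone facing that result should fix healed tails, recut half of them, and compare the groups with antisense and sense probes before claiming that expression has gone.

In your scenario, the healed notochords themselves stain with antisense and stay clear with sense. Whatever causes fading in other preparations, enough reagent would have reached enough transcript in yours. Since you are claiming only presence, recutting or longer digestion would add nothing to the argument.

Here is how to carry it through.

1. Fix sibling tails together at one day and divide them between the two probes.
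2. Use matching probe concentrations, and give both sets your normal digestion, hybridization, washes and antibody incubation.
3. Develop the sets side by side and stop them at the same moment, once the antisense pattern is clear.
4. Examine the tails closely enough to place the color in the notochord itself, as distinct from the skin or muscle over it.
5. Photograph both sets with the same lighting and magnification, and record how many tails show the pattern out of the number examined.
6. Put a representative antisense tail beside a sense tail in the figure, and give the fixation time in the legend.

With the staining you describe, write your sentence as it stands: the mRNA is present in the notochord one day after amputation.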